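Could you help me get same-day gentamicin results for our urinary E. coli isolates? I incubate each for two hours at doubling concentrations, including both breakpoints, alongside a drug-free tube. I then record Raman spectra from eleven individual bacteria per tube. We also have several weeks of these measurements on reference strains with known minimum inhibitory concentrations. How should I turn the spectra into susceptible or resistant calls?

Judge each bacterium separately. Near the inhibitory concentration, some susceptible cells gain nucleic-acid signal and lose protein signal, some do the reverse, and others stay unchanged. Averaging therefore mimics resistance, and a linear boundary cannot isolate both extremes.

Subtract the same-day, same-strain control mean from every normalised spectrum. Train a radial-kernel support vector machine on susceptible references, labelling untreated cells "no effect" and inhibited cultures' cells "effect". Then let each tube's cells vote. Report susceptible if "effect" wins at the susceptible breakpoint, and resistant if "no effect" wins at the resistant breakpoint.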